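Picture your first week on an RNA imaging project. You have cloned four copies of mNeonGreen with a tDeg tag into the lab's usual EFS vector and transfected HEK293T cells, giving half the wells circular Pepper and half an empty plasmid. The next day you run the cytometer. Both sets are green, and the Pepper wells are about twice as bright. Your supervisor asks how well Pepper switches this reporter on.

Answering "twofold" would blame Pepper for what is probably the promoter's doing. The reporter stays dark only while degradation keeps up with synthesis, and even EFS, though weaker than CMV, can overshoot. Rebuild with UbC and miniCMV, run each with and without Pepper, and divide the mean fluorescence with it by the mean without. Keep the highest ratio that has a nearly dark control and usable signal. Expect roughly tenfold from UbC, and less from miniCMV, where low expression limits signal. The overload explanation is inferred from limited evidence, so check the ranking in your own cells.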